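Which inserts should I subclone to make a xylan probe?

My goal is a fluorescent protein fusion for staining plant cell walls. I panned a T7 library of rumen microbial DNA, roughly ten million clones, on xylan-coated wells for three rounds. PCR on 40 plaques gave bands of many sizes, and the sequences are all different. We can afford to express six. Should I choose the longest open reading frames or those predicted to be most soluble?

Hold off on both, because your 40 candidates may not include a single binder. Phages displaying carbohydrate-binding domains can gain just 10- to 15-fold per cycle, even with several copies on each particle. A clone that began at 10⁻⁷ would now make up only about one in 3,000 to 10,000 phages. Your chance of picking it is 1−(1−f)^N for fraction f and N plaques, or around 1% at best.

What will help most is more panning. Use n = log(target odds / starting odds) / log(E), with odds = f/(1−f) and E the net gain per cycle. Getting from 10⁻⁷ to 10% takes roughly five or six rounds in total, so allow eight for underrepresented clones.

The assumed E has little evidence behind it and may not fit xylan. Check it alongside your selection by mixing a known xylan binder with insertless phage at 10⁻³, 10⁻⁵ and 10⁻⁷ and tracking its rise by plaque PCR.

Resume from your last lysate, provided round one had generous coverage. If you must start again, use about 3,000 copies per clone and bind overnight at 4°C. Each subsequent round goes like this:

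1. Block with 3% BSA or 5% skim milk, swapping after every second round.
2. Let the phage bind for two hours at 37°C.
3. Rinse six times with Tween buffer, then three times without detergent.
4. Release the phage with a competing sugar, such as xylo-oligosaccharides, for one hour at 37°C.
5. Titer an aliquot, amplify the rest, and keep a stock.

Spend your six constructs on inserts that recur by both size and sequence. You may have fewer than six, since prolonged selection narrows the pool and loses poor competitors. Before staining anything, put the purified proteins on a glycan array. Some winners will show no binding, and the sugar that eluted them does not establish their specificity.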